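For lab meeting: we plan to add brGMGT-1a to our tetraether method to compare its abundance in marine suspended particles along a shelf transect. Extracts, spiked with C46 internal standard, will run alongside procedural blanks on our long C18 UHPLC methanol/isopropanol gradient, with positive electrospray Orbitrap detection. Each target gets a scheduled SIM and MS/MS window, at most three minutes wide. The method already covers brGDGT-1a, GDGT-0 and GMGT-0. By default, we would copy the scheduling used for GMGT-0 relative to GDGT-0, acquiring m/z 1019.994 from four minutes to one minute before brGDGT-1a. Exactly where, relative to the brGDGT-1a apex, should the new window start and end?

Copying the window assumes that the bridge between the alkyl chains shifts retention in the same direction, and by about the same amount, in branched and isoprenoid tetraethers. The mass is sound, since removing two hydrogens from protonated brGDGT-1a gives m/z 1019.994. Ordinary drift is also a minor concern when timing is referenced to a nearby compound.

The transfer of the offset is the weak step. Retention on C18 depends on molecular shape and contact with the stationary phase. Bridging the long, heavily methylated chains of GDGT-0 may make the molecule more compact and so reduce retention. The chains of brGDGT-1a are shorter and much less branched, and a bridge could change their contact area very little, or hold them in an extended shape that is retained more strongly. The target could then elute alongside or after brGDGT-1a. This is a possibility rather than an established order, but one isoprenoid pair cannot exclude it. Even a shift in the same direction need not have the same size at another point in the gradient, and brGMGT-1a can occur as several isomers. Normal-phase elution orders would not settle the matter.

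A misplaced window would be hard to notice. The C46 standard and blanks would look normal while the target went unrecorded. Moreover, brGDGT-1b, with one cyclopentane ring, has exactly the same formula, so a peak at the correct mass could be the wrong compound.

No exact start or end follows from these facts, and using minus four to minus one minutes risks false absences or misidentification across the transect. The limits should come from one preliminary run of a reference extract known to contain brGMGT-1a, acquiring m/z 1019.994 throughout the gradient and using MS/MS to distinguish the bridged compound from brGDGT-1b, which can lose a single alkyl chain. The window should then extend 1.5 minutes either side of the measured offset from brGDGT-1a, with separate windows for any isomers that fall outside it.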